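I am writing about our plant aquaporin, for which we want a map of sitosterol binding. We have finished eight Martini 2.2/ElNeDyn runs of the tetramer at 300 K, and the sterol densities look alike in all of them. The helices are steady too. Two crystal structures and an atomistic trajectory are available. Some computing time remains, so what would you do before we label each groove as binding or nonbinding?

First compare the side chains lining each groove with their orientations in your crystal structures. A bulky residue that should pack against the core can rotate into the membrane and considerably change sterol binding. Your helices would still look steady because the network acts on backbone beads, and eight runs can reproduce the same distorted surface.

Make the comparison for aromatics and other large residues within or next to the grooves, adding any sites found in related aquaporins. Convert the crystal coordinates to beads and measure from each residue's outermost bead to a core backbone bead. Call that distance x and its reference value x₀. Follow it in every subunit, watching for persistent excursions into lipid.

Then consult the atomistic trajectory. If it and both crystals keep a flagged residue inward, regard the excursion as artificial. If the residue is mobile there too, let it move.

For each artificial flip, work out occupancy in native and flipped frames separately. These combine as p = f·p_native + (1 − f)·p_flipped, with f being the share of native frames. The error can go either way. Spend your remaining time on a rerun if the two occupancies differ or native frames are too rare for comparison.

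Add V = ½k(x − x₀)² for those residues only, consistently across subunits. Because x is internal, the tetramer remains free to tilt and drift. Estimate k as RT/σ² from the atomistic standard deviation σ; a spread of 0.05 nm gives roughly 1000 kJ/mol/nm². Refine it against orientation, without aiming for any occupancy. Begin again with the residues inward, and retain the restraint during both equilibration and production.

Afterward, make sure x follows the reference and faraway grooves are barely affected, and publish both sets of occupancies. The precedent is just one position in monoamine transporters, so you may find nothing wrong. An intact groove may simply bind little sitosterol.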